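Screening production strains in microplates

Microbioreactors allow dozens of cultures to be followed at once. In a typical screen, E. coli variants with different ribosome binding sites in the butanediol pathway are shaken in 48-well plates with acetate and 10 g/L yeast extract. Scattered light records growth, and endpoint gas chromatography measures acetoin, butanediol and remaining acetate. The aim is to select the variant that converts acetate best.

Screen in defined medium containing vitamins and one starting addition of about 0.9 g/L aspartate, ideally in a background lacking ldhA and adhE, however well aerated the wells are. Yeast extract can give vigorous growth with hardly any product from acetate, so the apparent winner may simply use extract best. Blank correction uncovers that failure without repairing it.

Pair each variant with an acetate-free well, and rank by the difference in summed products per gram of acetate consumed. Because strains differ, first confirm the aspartate dose with a series that includes zero.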